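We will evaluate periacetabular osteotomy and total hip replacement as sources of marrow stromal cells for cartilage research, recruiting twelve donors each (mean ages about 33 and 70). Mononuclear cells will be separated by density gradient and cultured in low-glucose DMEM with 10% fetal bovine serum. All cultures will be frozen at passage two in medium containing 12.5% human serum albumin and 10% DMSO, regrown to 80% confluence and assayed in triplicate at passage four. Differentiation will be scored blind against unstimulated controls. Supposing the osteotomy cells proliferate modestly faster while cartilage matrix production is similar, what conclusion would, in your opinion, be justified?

Let's start with what we actually measure: growth and matrix production by the descendants of cells that attached, expanded and survived freezing. Could thawing create the growth gap? One source might recover less well, but acute injury largely resolves within days, and we regrow the cultures and take them through two more passages before testing. To distort the comparison, freezing would have to cause lasting damage or selection mainly in one group. With the same conventional DMSO and albumin protocol for both, that is unlikely to dominate, and banked cells are what a cartilage laboratory would use anyway.

Next, what would we see if the harvest site made no difference at all? We could easily see this same result, because the osteotomy donors are about 37 years younger, and older marrow tends to give slower-growing cultures. Joint disease also differs between the groups. That prevents us from crediting the bone or the operation itself, but our question is which surgical source supplies useful cells, and the donors' age comes with the source.

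Finally, could similar matrix mean that neither group differentiated? In that case stimulated cultures would resemble their unstimulated controls, so our design would reveal it. Provided both rise clearly above those controls, we have evidence of chondrogenic capacity in both, although twelve donors each cannot establish exact equivalence.

We can conclude that both operations provide usable stromal cells for cartilage research, with osteotomy cells expanding modestly faster and showing no evident matrix advantage at passage four after cryopreservation. Younger donor age is a likely explanation for the growth difference, though this design cannot separate it from site or disease. We can reasonably choose by availability, favouring osteotomy material when expansion time matters.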